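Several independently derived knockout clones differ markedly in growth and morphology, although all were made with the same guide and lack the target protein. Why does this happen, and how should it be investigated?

The likeliest explanation is ordinary clonal variation. Most cell lines are mixtures of cells with different karyotypes and epigenetic states, and single cell cloning exposes those differences. Unedited clones often vary just as much, so none of these phenotypes can yet be attributed to the knockout.

Next, the clones may not be equivalent nulls. Each carries its own repair outcomes, and exon skipping or a downstream start can leave a partly functional protein that your antibody misses. Cutting can also cause large deletions, loss of heterozygosity or chromosome arm loss. Beyond that, clones may have adapted differently to losing the gene or acquired different off-target edits.

Start with a mycoplasma test and STR profiling, then compare the knockouts with five or six control clones at matched passage and density. If the controls show a similar spread, background variation is a sufficient explanation. Meanwhile, sequence every target allele, check the transcript by RT-PCR, and blot with an antibody against a different region. For outliers or apparently homozygous clones, add long range PCR and a copy number assay, since short amplicons miss deleted alleles.

The most informative functional test is rescue at roughly endogenous levels, using a guide-resistant cDNA alongside an empty vector. Features that revert are probably due to loss of the target. If they persist, check the karyotype and the top predicted off-targets, remembering that stable adaptation or the wrong isoform can also prevent rescue.

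For the next experiment, I would make knockout pools with two or three independent guides delivered as RNPs and assay them within one to two weeks. Pools average out founder effects and leave less time for adaptation. If you need clones, start from a freshly subcloned parent, keep at least three per guide, freeze them early, and treat each clone as one replicate. If the knockout strongly impairs growth, inducible CRISPRi or a degron will give a cleaner answer.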